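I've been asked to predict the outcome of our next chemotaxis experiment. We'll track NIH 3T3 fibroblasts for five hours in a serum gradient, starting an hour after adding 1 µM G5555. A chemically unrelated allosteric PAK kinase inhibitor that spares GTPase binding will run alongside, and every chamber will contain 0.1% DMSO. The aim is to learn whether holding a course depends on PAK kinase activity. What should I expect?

Solvent effects needn't trouble me, since DMSO is matched throughout.

I notice, though, that neither drug removes its target. An enzyme that can no longer work can still occupy its binding sites, and if it stays too long it may amplify signals there. Greater selectivity wouldn't help, because the intended target would be doing the damage.

In fibroblasts, inhibited PAK is thought to pile up on active Rac and act as a platform for excess PI3K signalling. The actin waves and broad lamellipodium that follow may overwhelm external cues. So I expect that both drugs may weaken the gradient response, whether or not steering needs catalysis. Kinase-dead PAK could agree for the same reason. Our modest dose is no protection, as 1 µM induces cortactin rings about as well as 10 µM.

Findings differ between labs, and phospho-AKT drops in some cancer lines for unknown reasons, so I need to look at our own cells. I'll first measure phospho-AKT over total AKT, spreading, and rings in at least 100 cells per replicate, with drug and vehicle.

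Then I'll cross PAK inhibition with PI3K inhibition, using 10 µM LY294002, and run all four conditions with and without a gradient. I must confirm that the response survives LY294002 alone, and that the combination quiets any excess signalling while PAK remains blocked. Gradient-induced persistence may well return, which would mean that it can operate without PAK catalysis when PI3K is inhibited. I'll argue for a direct requirement only if the combination still falls short of LY294002 alone.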